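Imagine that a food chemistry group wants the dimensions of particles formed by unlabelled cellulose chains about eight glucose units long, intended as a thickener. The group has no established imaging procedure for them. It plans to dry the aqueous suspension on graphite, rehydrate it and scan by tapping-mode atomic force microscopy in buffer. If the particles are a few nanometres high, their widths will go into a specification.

**1. Why is a sensible height not enough?**

Dried and rehydrated p-nitrophenyl-labelled chains of about six glucose units give round, poorly tracked features on graphite but measurable sheets on mica. Both are roughly 4 nm high, so height does not expose the bad outlines. Whether unlabelled chains behave alike is an open question. If they do, the specification would contain unreliable widths. The group should start with mica and compare supports once.

**2. How should the comparison be run?**

Put one batch on freshly cleaved mica and on graphite, and put water alone on a second piece of graphite. Treat all three alike, borrowing the recipe that works for the labelled chains.

Spread 60 µL over about 1 cm², with the suspension at about 4 mg/mL. Air-dry for 16 hours at room temperature. Rinse with deionised water and gently blow away droplets with carbon dioxide. Make a nail polish border, let it set, and add 220 µL of 50 mM sodium acetate, pH 5.0.

Image several fields per surface in tapping mode with a single probe of about 0.25 N/m and 5 nm tip radius. Rescan to see whether outlines hold, trying a lower force first if they shift. Take several height profiles across each isolated sheet.

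**3. How do the images decide the procedure?**

If the blank also has round features, do not count such features as cellulose. If they occur only on loaded graphite, report that appearance depends on the support, without assuming what they are. If neither support shows sheets, check the batch and deposition. Should the specification require shape in suspension, use cryo-electron microscopy.

If both supports give matching sheets, either will do. If only mica gives stable sheets, measure every batch there and specify the dimensions as those of mica-bound, dried and rehydrated sheets.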